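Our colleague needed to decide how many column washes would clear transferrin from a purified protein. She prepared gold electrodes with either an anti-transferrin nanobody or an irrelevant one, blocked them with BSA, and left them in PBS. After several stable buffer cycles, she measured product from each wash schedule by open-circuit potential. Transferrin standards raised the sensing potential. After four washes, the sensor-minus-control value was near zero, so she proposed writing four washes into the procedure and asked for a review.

The control was qualified only in protein-free buffer, yet every sample was full of purified protein. Even after BSA blocking, such contact can raise a nanobody electrode's potential, and the protein need not remain after rinsing. Because transferrin also moves her sensor upward, a control rise of a few millivolts could cancel a real signal. Her zero does not yet establish clearance.

She should replot both channels as shifts from their own baselines, and expose spare controls to transferrin-free product and the full range of standards. If they move more than blanks do, the measurements need repeating on conditioned electrodes.

For the repeat, she should couple the nanobodies in buffer containing 0.1% BSA and wash with that buffer, followed by 1× PBS. **The essential change is to keep both electrode types overnight at 4 °C in 1× PBS containing 10 nM lysozyme, about 0.14 µg/mL.** The next day they get a 1× PBS rinse, 15 minutes in blank sample buffer at room temperature, and a rinse and baseline reading in 0.001× PBS. Each sample is then applied for 15 minutes at physiological ionic strength, with an identical rinse and reading.

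Before approving a wash count, I would want conditioned and unconditioned controls challenged side by side, with the conditioned ones remaining inside blank scatter. Product spiked with transferrin must still move the sensor according to dose. Unrelated proteins should be tried on the sensor too, because its background may run opposite to the control's. A positive reading is then one more than three standard deviations above the protein-exposed control mean.

This treatment has been tried on few surfaces, and why it works is unknown. Transferrin is acidic and might associate with positively charged lysozyme, so the spike check matters. If it fails, she should select another dilute protein blocker that steadies the control and spares binding.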